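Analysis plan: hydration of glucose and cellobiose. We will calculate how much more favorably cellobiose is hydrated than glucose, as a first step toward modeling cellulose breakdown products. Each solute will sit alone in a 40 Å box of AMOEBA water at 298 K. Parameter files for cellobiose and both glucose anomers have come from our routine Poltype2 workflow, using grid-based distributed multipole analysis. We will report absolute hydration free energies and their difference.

Before production, we will restore hydroxyl oxygen quadrupoles to their full gas-phase values. The customary factor of 0.6–0.7 was tuned on small alcohols. In these sugars, 0.7 weakens hydration by about 1 kcal/mol per hydroxyl, so even our difference would be roughly 3 kcal/mol too small.

We will compare each file with the unscaled multipoles and divide every component of any reduced quadrupole by the factor applied. Hydrogens will receive no added scaling.

Using free energies for switching interactions off, we will calculate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water). Three replicates will supply uncertainties, which bootstrapping understates. Glucose will be weighted 36% α and 64% β.

The usual glucose reference, about −25.5 kcal/mol, is uncertain because the sugar barely evaporates. We will therefore also check for about 11 hydrogen bonds to water, using a 3.5 Å donor–acceptor cutoff and angles above 145°.

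Our conclusions will stop at about 0.5 mol/kg, since full quadrupoles worsen the already slow diffusion in concentrated solutions.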